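It is easy to mistake all the light from a luminescent assay of delivery particles for tagged cargo. Untagged particles can glow too, possibly because their own proteins weakly activate the detection enzyme. A buffer blank contains no particles and misses this.

Similarly, a transporter in negatively charged lipid vesicles can seem to need calcium in low-salt buffer. Yet magnesium serves equally well, probably because the membranes just need divalent ions. In both cases, the control removes far more than the property under test.

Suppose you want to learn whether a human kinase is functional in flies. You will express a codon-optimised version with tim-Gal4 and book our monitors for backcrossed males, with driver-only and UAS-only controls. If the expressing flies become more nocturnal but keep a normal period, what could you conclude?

Your controls also omit a whole material, so anything that similar material would do gets assigned to yours. Making extra protein corresponds to adding particles or ions, and the parental flies are your blanks. You could declare the kinase functional when it does nothing of its own.

Under tim-Gal4, unrelated proteins can alter the day/night balance with period and rhythm strength intact. Disturbed protein homeostasis is a proposed but untested explanation. For now, report a shift of unresolved specificity.

We ask users to add tim-Gal4 crosses to UAS-lacZ and UAS-luciferase, plus those UAS lines alone. Book about 32 males for each of the seven genotypes, running together for five days in light-dark and at least four in darkness. Claim a specific effect only if the kinase differs consistently from both unrelated proteins and its parental controls.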